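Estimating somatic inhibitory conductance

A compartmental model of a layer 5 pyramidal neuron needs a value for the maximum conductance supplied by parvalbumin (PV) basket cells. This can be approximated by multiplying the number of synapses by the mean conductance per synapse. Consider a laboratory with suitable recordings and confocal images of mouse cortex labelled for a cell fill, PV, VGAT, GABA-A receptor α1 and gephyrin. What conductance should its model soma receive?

Any counting error passes directly into the conductance. With gephyrin hidden, count PV/VGAT boutons that have α1 between them and the soma, choosing distance limits against shifted-channel controls. Multiply this count by the conductance per synapse, and record gephyrin separately. Demanding gephyrin would omit roughly a quarter of real synapses, preferentially small ones, and could reject over half of confocal appositions. An undetected scaffold does not establish that a synapse is silent. Since published findings are mixed, examine a sample of negative contacts by electron microscopy before treating the count as absolute.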